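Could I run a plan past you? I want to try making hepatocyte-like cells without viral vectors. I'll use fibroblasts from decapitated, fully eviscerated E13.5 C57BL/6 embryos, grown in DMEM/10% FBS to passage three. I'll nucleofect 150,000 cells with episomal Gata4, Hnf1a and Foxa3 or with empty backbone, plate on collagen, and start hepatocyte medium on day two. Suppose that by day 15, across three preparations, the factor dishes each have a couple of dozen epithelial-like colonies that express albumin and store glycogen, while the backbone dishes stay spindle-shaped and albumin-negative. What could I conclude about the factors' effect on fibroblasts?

My first thought is whether these colonies could come from cells that were already hepatic. An E13.5 liver contains proliferating hepatoblasts, and collagen with hepatocyte medium would suit them. But the liver is conspicuous and comes out with the viscera, and three passages in DMEM with serum favour fibroblasts. More decisively, any survivors would go into both arms. To explain the result, they would have to produce a couple of dozen colonies in every factor dish and none in the matched backbone dishes, across three preparations. Simple carryover would not do that.

Could the factors instead be acting on some rare, especially responsive cell? Embryonic fibroblast cultures are mixed, and two dozen colonies from 150,000 cells is only about 0.016%, so I can't identify each founder. However, a low yield is what I'd expect when cells must survive nucleofection, receive all three factors and express them for long enough. A hidden liver population that survives passaging, stays invisible in hepatocyte medium and emerges only with these factors is a much more strained explanation.

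I also wonder how much the markers establish. Glycogen storage alone is not specific to liver, but together with albumin expression and epithelial morphology it reasonably supports the description hepatocyte-like. The negative backbone dishes show that the medium, collagen and nucleofection do not produce that phenotype by themselves.

I would conclude that episomal Gata4, Hnf1a and Foxa3 reproducibly convert a small fraction of cells in your embryonic fibroblast cultures into hepatocyte-like cells by day 15 under these conditions, without viral vectors. Mature liver function, stability after transgene loss and freedom from integration would be further claims needing their own tests.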